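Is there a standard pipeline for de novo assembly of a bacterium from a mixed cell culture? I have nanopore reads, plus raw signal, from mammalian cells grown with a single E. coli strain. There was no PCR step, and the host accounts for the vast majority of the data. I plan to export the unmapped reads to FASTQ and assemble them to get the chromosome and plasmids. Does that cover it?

Add a filter for Dam methylation first. Your unmapped pile will contain host repeats, and real bacterial reads may be a minority. Feeding it all to an assembler risks a fragmented chromosome and host sequence posing as plasmids. Random downsampling won't help, because the proportions stay the same.

Provided your strain is Dam-positive, its reads carry 6-methyladenine at Dam sites, whereas mammalian reads don't. Turn on that modification model when basecalling, and postpone the FASTQ export, which usually strips the MM and ML tags.

For each unmapped read, locate the sites in its own sequence and divide the methylated ones (probability above 0.8) by all confident ones (above 0.8 or below 0.2). Try a minimum of three confident sites and a score of 0.5, then adjust using host reads as your negative control. Assemble what passes. Skip Dcm, whose calls are less dependable without a reference.

Screen the resulting circles against host repeats, and remember that tiny plasmids can fail the filter. This approach has had little testing, so run your original plan alongside it and compare the graphs.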